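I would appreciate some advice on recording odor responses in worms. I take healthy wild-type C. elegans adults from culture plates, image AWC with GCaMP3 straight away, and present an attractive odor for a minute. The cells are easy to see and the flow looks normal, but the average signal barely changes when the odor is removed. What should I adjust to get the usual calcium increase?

The usual move is to raise the odor concentration, but that treats the response as merely weak. In adults taken straight from food it can be effectively off, and even tenfold more odor is unlikely to restore it. Your flat average is what I would expect from a working setup.

Give the worms time on a food-free plate before imaging. The required duration is not established, so try 0, 15, 30, 60 and 120 minutes with fresh animals for each, including chip time in the total. Other groups have had mixed outcomes, and this series will tell you whether feeding explains yours. Keep the briefest deprivation that gives consistent responses, and use it for every group you compare.

Record at least ten worms per condition, expressing signals as (F − F₀)/F₀ against a fixed baseline. Check each removal peak against buffer-only switches at the same interval, since noise and starvation-related spontaneous events can resemble responses.

If starved animals respond while fed ones stay flat in the same session, your indicator and odor delivery are working.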